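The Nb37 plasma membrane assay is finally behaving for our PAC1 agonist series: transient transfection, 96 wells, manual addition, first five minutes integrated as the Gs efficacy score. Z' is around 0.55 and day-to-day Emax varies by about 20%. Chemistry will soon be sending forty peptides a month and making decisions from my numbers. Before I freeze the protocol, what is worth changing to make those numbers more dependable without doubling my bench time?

First, check that your score measures Gs. PAC1 also activates Gq/11, which can add a fast, brief Nb37 signal at the plasma membrane, right in your window. Its share for PAC1 needs measuring, so compare time courses for your reference and a few diverse peptides with the Gq/11 inhibitor YM-254890 (1 µM, from 30 minutes before agonist through the read) or matched DMSO. If they match, omit it. Otherwise, add it routinely, score what remains, and recheck Z'.

Then run a full reference curve, PACAP-38 or your parent peptide, on every plate and report Emax as a percentage of it. Much of that 20% variation should cancel. Use single-use aliquots, and include a partial agonist, because full agonists can hide a shift in assay sensitivity.

Next, remove transfection as a daily variable. Transfect one large batch, freeze assay-ready vials, and check that thawed cells match fresh ones. A stable line is worthwhile if the project will run beyond six months or so.

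Manual addition matters in a five-minute window. Transfer from a prepared compound plate with a multichannel, keep the delay and temperature fixed, and integrate from each well's addition time after correcting for baseline and vehicle. Dilute in 0.1% BSA in low-binding plastic, and ask chemistry for net peptide content.

Also reanalyze your existing traces before fixing that window. Slow-binding peptides can look like partial agonists at five minutes, so flag any still rising and reread those for 15 to 20 minutes. Take Emax only from curves that plateau.

Finally, favor single-well curves on two separate days over same-day triplicates. Run six to ten peptides on three days to establish the smallest difference you can trust, and give chemistry that number. Repeat plates when Z' falls below about 0.4 or reference potency moves more than threefold.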